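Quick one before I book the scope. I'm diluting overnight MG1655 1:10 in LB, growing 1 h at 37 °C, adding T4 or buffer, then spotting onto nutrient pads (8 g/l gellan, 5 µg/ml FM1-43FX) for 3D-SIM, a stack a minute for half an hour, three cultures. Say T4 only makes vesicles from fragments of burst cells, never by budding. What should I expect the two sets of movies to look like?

I'll follow the membrane, since that is what the dye reports. After an hour in LB, the cells should be growing and susceptible to T4. Any vesicles from the overnight culture travel with them onto the pad, so both sets could have a few dots in the first frame. The dye then enters mainly the outer membrane and lights up the rod outlines.

Could dye insertion or thirty SIM stacks push that membrane into blebs? To confuse the result, this would have to happen about as often as phage-driven vesicle formation. At this ordinary dye concentration, I'd expect bleaching and perhaps slower growth well before widespread blebbing. The buffer cells get the same dye and light, so they would reveal it.

Next, the membrane has to be released while I'm watching. T4 lyses cells roughly 25 to 30 minutes after infection at 37 °C, and mounting uses some of that time. A cool stage or lysis inhibition from superinfection could leave many cells intact at the end, so I'd keep the stage warm and avoid a large phage excess.

Once a cell bursts, its membrane can reseal into vesicles, remain as a collapsed husk or drift out of focus. The pad should keep much of it nearby, although vesicles below roughly 100 to 120 nm will be unresolved dots or go unseen. That lowers the count without changing where and when the visible ones appear.

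So I'd expect the buffer movies to show intact rods elongating and sometimes dividing, with almost no new vesicles. In the T4 movies, rods should burst at different times, perhaps rounding first, leaving fragments and clusters of variably sized rings and dots. New vesicles should appear only at or after rupture, with none pinching off intact cells. At a stack a minute, I'd often see just a rod in one frame and vesicles in the next.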